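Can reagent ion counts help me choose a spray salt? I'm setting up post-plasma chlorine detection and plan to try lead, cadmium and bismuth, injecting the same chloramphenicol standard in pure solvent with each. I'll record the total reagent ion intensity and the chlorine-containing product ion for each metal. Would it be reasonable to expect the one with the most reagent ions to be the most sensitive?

Yes, roughly. Lead, cadmium and bismuth are similarly reactive towards HCl, and without added matrix their sensitivity scales approximately with reagent ion abundance.

That kind of reasoning goes wrong when it is used to correct for a matrix such as glyphosate. With lead and around 500 µmol/L phosphorus, the reagent ions drop considerably more at the apex than the PbCl⁺ area does. Dividing the area by the fraction remaining then reports too much chlorine. In that setting you would compare the response to a chlorine spike in matrix and in solvent, after subtracting the unspiked signals.

You are injecting a standard in pure solvent, so that complication doesn't arise. Keep the plasma conditions and injection volume the same, sum the reagent ions for each metal, and compare those totals with the blank-subtracted chlorine signal per unit concentration. Expect a broad trend, and don't read much into small differences. Use abundance to rank the salts, choose the one with a strong, steady response, and calibrate it with ordinary external standards.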